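Streptomycin is put into leaves to halt photosystem repair by blocking chloroplast translation. It also delays the disappearance of zeaxanthin, a protective pigment, possibly because the enzyme that removes it responds to the halted repair. Pigment recovery therefore needs its own measurement.

Ranolazine is meant to block late sodium current and so shorten cardiac action potentials. In mouse cells it extends them, probably through other currents, so a more selective drug is needed. Both tools disturb a neighbouring process.

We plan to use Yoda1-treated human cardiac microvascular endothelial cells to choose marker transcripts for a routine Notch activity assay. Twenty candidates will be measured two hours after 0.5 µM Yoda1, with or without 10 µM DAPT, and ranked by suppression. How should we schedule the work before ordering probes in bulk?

That ranking equates sensitivity to one compound with dependence on its target, so side actions will earn marks too. Our neighbouring process is Yoda1-evoked calcium entry, which DAPT reduces by about 30%. Modestly suppressed candidates might simply report calcium. As with the leaf, measure the neighbour, and as with the heart, try another drug.

1. First, record fura-2 responses with each inhibitor present, matching the assay's doses and timing.
2. Include 5 µM GI254023X, an ADAM10 inhibitor with no detectable effect on entry, and confirm suppressed Notch1 cleavage at 30 minutes.
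3. Run the candidates with both inhibitors, using HES1 and HEY1 as positive controls.
4. Order probes only for those also reduced when calcium is spared.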